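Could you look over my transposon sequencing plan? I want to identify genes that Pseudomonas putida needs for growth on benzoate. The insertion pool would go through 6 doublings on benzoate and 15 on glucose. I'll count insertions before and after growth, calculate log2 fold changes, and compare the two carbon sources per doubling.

Harvest both at equal doublings if possible. In a pooled Streptococcus pneumoniae CRISPRi library, fold changes fail to scale linearly between 7- and 14-generation conditions. That isn't established for transposon pools, but here it would create false benzoate requirements.

With unequal doublings, plot glucose against benzoate values. Divide by doublings if well-counted mutants follow a line of slope near 2.5. Otherwise, sample glucose at both durations, handled alike. Leave a mismatch that vanishes there uncorrected. If it persists, rerun matched or try cyclic LOESS curve alignment, and verify correction-dependent hits with single mutants.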